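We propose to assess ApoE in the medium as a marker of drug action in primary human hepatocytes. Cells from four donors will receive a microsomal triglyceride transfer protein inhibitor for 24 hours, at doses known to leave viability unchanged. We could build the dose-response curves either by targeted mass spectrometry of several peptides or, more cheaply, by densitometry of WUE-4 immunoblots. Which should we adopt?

Reviewers will ask about toxicity, but your choice of doses answers them. My concern is that the cheaper assay relies on one binding event while the drug changes how the target is processed. When a recognition site becomes obstructed, signal falls with no loss of material. Protein purifiers meet this when soluble, histidine-tagged proteins fused to positively charged peptides slip through nickel columns, possibly because their tags are out of reach.

For you, the antibody is the column and sialic acid is the possible obstruction. This class of inhibitor increases sialylated ApoE in primary hepatocyte medium, so treated samples will read too low. A convincing curve could reflect changing sugars and be reported as falling ApoE, or a true rise could be concealed.

I recommend mass spectrometry, using unglycosylated peptides. WUE-4 under-detects sialylated ApoE, and neither SDS-PAGE nor summing the bands corrects that. If you keep blots as supporting evidence, split the medium from every dose and from vehicle. Incubate one aliquot with broad-specificity neuraminidase and the other with buffer, initially for an hour at 37°C, and then run both on the same gel. Include an enzyme-only lane, verify complete digestion and linearity, and plot the digested signals as ApoE amount.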